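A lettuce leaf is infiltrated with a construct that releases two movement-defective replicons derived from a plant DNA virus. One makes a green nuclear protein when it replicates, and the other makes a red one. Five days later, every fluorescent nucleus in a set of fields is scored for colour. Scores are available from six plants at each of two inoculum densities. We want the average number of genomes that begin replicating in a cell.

Suppose founders arise independently, with a Poisson mean λ, and a share p of them are green. We must leave p unknown, because replicons delivered together need not start equally often.

1. Green and red founders are then independent Poisson counts with means λg = pλ and λr = (1 − p)λ. A cell lacks green with probability exp(−λg), whether or not it has red.

2. Call the green-only, red-only and double counts G, R and B. Among red-positive cells, the fraction lacking green is R/(R + B). Equating this to exp(−λg) gives λg = ln(1 + B/R). By symmetry, λr = ln(1 + B/G).

3. Hence λ = λg + λr and p = λg/λ. Dividing λ by the chance of any founder, 1 − exp(−λ), gives the mean per fluorescent cell. Report all three.

4. Among fluorescent cells, the green-only probability is Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr follows by replacing p with 1 − p. The double fraction, f = 1 − Pg − Pr, therefore depends on both unknowns. It peaks at equal shares, where λ = 4 artanh(f), so that shortcut is only a lower bound. An f of 0.30 implies λ = 1.2 at equality but 2.0 with a one-fifth minority. This is why the three separate counts matter most.

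5. Where plants give similar λ, maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), with one λ per density and one p per plant. Bootstrap whole plants for intervals. The rarer single-colour class limits precision, and if it is empty there is no finite upper bound.

6. Two parameters fit one sample exactly, so validation must come from elsewhere. Confirm co-delivery using non-replicating reporters, and see whether λ holds with separate plasmids and a tenfold change of dose.

The derivation requires no spread between cells, and yields an average of detectable lineages, not a maximum.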